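Can a measuring aid suppress the thing being measured? To follow metal export, microbiologists load bacteria with an isotope and then add unlabelled metal. A dose approaching the growth-inhibiting level can slow the isotope's departure, possibly by impairing the cells or diluting the tracer inside them.

Biochemists seeking a short-lived protein's partners often block its destruction with a proteasome inhibitor. For HMG CoA reductase, this preserves the enzyme but can weaken one partner's binding, for unproven reasons. In both cases, a helpful additive acts on a system that is still working.

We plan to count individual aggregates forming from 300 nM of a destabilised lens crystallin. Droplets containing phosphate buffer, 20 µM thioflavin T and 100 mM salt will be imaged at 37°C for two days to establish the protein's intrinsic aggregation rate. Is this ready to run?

Here, too, an additive accompanies an unfinished process and could redirect it.

| Additive | Process exposed |
|---|---|
| Unlabelled metal | Isotope export |
| Proteasome inhibitor | Partner binding |
| Thioflavin T | Crystallin assembly |

The rate might read low. That is only a suspicion for crystallin, but dilute full-length p53 is inhibited by 10 µM dye, whereas 1 µM shows its aggregates without significant interference.

Run a pilot first. Grow reactions with 0, 0.5, 1, 5, 10 and 20 µM dye, equalise the dye at the end, and compare counts, areas and intensities. Adopt the lowest concentration that allows live detection and matches dye-free growth.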